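On coated glass, platelets given a small dose of myosin inhibitor spread into normal-looking shapes. Yet with this motor protein partly blocked, they pull far more weakly. A little motor activity is probably all that the usual shape requires.

Hearing tests can be similarly reassuring. The sounds generated by an ageing mouse's inner ear may barely fade although many of its outer hair cells have died. The reason is unsettled, but the remaining cells may be sufficient. In each case, the visible result stays level while its source declines.

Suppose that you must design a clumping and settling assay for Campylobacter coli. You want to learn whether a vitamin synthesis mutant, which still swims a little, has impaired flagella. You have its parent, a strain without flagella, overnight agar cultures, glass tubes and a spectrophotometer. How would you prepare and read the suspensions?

Notice that some function remains, and that an end result could be at its maximum on that remainder alone. Match the parts:

| Case | What declines | What may look normal |
|---|---|---|
| Platelet | Pulling force | Shape |
| Ear | Hair cell number | Emitted sound |
| Bacterium | Flagellation | Settling |

The prediction is that the customary saline suspension could understate the damage, making the gene seem irrelevant to flagella.

The analogy can't supply a better liquid. That comes from C. jejuni, where Mueller-Hinton broth with 0.002% Tween-20 can show a partial defect that saline and plain broth do not, for reasons still untested. Treat it as a starting point for C. coli.

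- Prepare all three liquids, with triplicate 5 mL suspensions at an OD600 of 1.0.
- Read the top 1 mL immediately, and leave the rest still at room temperature.
- Calculate the percentage fall at 24 hours, as waiting until 48 can erase the difference.
- Verify the outcome by counting flagella under an electron microscope.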